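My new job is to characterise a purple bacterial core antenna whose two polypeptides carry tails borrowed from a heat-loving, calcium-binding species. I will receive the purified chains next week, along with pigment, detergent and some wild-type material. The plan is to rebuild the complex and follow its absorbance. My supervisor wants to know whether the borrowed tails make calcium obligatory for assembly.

Most people would grab whichever buffer suits the wild type, but that success is no assurance for my hybrid. A chimera that assembles feebly without calcium can show nothing by about 0.06 M ionic strength, making calcium seem obligatory when it just helps. My bet is that ionic strength itself sinks the faint signal.

I want about 0.02 M, with no extra salt and no phosphate to precipitate the calcium. I will compare the hybrid with and without calcium in plain Tris, and if the calcium-free tube forms any complex, I will report calcium as nonessential.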